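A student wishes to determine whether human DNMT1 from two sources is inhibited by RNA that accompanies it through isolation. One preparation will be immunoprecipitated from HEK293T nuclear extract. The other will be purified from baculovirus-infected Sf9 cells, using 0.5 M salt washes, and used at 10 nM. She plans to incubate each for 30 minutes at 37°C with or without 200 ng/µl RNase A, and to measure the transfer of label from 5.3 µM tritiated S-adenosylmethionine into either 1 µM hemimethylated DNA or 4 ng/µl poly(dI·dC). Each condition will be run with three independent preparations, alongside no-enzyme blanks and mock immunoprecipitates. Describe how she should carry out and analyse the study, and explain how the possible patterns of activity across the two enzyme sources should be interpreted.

The 0.5 M salt washes may remove loosely bound RNA from the Sf9 enzyme. This affects what a difference between sources means, but her question concerns RNA that survives isolation, and each preparation serves as its own control, so the design answers it.

She should split each preparation into equal portions, incubate with RNase A or buffer, and then add labelled S-adenosylmethionine and either substrate. Beads should be handled identically, with equal DNMT1 confirmed by western blot. Blanks and mocks should also be run with and without RNase. After stopping reactions within the linear range, she should capture the DNA on anion-exchange filters, wash away free label and count.

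She should subtract the no-enzyme blank from Sf9 counts and the mock from immunoprecipitate counts, then calculate treated/untreated activity for each preparation and substrate. Log ratios should be analysed with confidence intervals, taking the three preparations as replicates. Ratios, rather than raw counts, should be compared between sources.

Stimulation of both enzymes indicates that inhibitory RNA accompanies both and that inhibition needs no human-specific RNA. Stimulation of only the immunoprecipitate indicates inhibitory RNA there, with the Sf9 enzyme either never acquiring it or losing it during washing. Stimulation of only the Sf9 enzyme indicates inhibitory RNA carried from the insect cells. No stimulation means that neither shows inhibition reversible by RNase A. Agreement between substrates would show that the effect extends beyond hemimethylated DNA.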